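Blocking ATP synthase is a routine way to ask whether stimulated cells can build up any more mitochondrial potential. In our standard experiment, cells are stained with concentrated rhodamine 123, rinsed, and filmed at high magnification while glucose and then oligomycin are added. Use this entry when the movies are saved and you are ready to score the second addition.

The customary score is the loss of whole-cell brightness, but oligomycin can darken mitochondria themselves, convincingly imitating hyperpolarization.

1. Find nuclear patches that stay empty in a maximum projection of the high-pass-filtered movie, because even stray mitochondria contaminate the reading.
2. Score those patches in unfiltered, background-subtracted frames relative to baseline. They sample cytosolic dye, so a decrease indicates hyperpolarization.
3. Follow filtered mitochondrial brightness separately to expose darkening. Without a nuclear decrease, claim no extra potential.
4. Leave the addition unscored if nuclei are unresolved, because the two explanations cannot be separated.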